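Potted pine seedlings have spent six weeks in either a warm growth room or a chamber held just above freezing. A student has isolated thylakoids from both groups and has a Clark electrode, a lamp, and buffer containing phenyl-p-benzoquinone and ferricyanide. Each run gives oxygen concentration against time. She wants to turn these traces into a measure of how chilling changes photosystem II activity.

Illuminated pine thylakoids consume oxygen while producing it, even with artificial acceptors present. Therefore, slope = production − uptake. Uptake needs light, so subtracting a dark baseline leaves it in. It also grows with cold acclimation, so in air it shortens the warm group's rise and can turn the chilled group's slope negative.

However, uptake requires oxygen, and water splitting does not. Bubble the buffer to zero with nitrogen, add the sample in darkness, and bubble back to zero, since loading admits oxygen. Seal and illuminate promptly. The early slope now approximates production, before evolved oxygen restarts uptake.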